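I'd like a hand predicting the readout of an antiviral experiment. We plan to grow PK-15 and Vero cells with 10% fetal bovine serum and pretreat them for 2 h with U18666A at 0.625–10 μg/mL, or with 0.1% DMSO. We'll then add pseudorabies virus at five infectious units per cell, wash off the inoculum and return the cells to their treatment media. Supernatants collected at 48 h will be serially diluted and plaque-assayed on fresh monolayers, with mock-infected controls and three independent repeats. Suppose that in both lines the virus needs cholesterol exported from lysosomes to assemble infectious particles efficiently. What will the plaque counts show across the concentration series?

U18666A blocks the lysosomal cholesterol exporter NPC1. Serum lipoproteins deliver cholesterol largely through that same route, so 10% serum should not bypass the block, and returning the cells to drug maintains it during assembly.

Treated cells might also differ from controls in general health. The range is roughly 1.5 to 24 µM, and some toxicity at the top over two days is credible. However, at five infectious units per cell nearly every cell is infected at once, and most progeny appear within the first day. Late toxicity or slower cell growth therefore has little influence on yield. Explaining a tenfold fall would require losing about 90% of productive capacity early, which is unlikely at the lower doses. Viability in drug-treated, mock-infected wells would show whether the highest dose needs qualifying.

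Treated supernatants also carry drug onto the assay monolayers, an error that does not cancel against vehicle. Yet countable plaques will probably require dilutions of a thousandfold or more, leaving at most about 24 nM, which falls further under the overlay and should matter little.

Finally, controls will have plateaued well before 48 hours, so merely delayed assembly could partly catch up. Infected cells are dying by then, however, which limits recovery. This could narrow the gap but is unlikely to erase it.

Plaque counts, corrected for dilution, should therefore be lower than with DMSO in both PK-15 and Vero cells, generally falling as concentration rises and possibly levelling off as NPC1 inhibition saturates. Mock supernatants should give no plaques.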